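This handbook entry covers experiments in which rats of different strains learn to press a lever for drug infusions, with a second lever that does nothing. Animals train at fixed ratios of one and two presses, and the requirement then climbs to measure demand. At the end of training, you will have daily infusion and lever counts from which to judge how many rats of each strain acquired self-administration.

1. Advance rats with substantial intake even if they lack a lever preference. Cheap infusions may reward indiscriminate pressing, so dropping these rats can exaggerate strain differences.
2. Define substantial as exceeding the upper 95% confidence limit of the concurrent, same-strain saline mean. Fixed cutoffs ignore how much your rats press without drug.
3. Count these rats as late acquirers if active presses reach twice inactive presses over a preselected escalation window. Do not retest intake, because price lowers it.
4. Report acquisition with and without them, since the supporting evidence is limited.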